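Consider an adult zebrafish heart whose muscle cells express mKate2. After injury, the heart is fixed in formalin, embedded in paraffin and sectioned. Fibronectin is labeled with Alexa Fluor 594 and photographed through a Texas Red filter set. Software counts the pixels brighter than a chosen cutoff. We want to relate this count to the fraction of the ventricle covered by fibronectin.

A pixel records every fluorophore its filters admit. Because mKate2 can survive paraffin processing and spectrally resembles Alexa Fluor 594, either can carry a pixel past the cutoff. Neglecting autofluorescence, it follows that:

Counted area = fibronectin area + bright reporter area − shared area.

Abundant muscle could thus multiply the estimate. To remove the reporter term, stain with Alexa Fluor 647 and verify that reporter-only sections score nearly zero there. Survival in fish is extrapolated from mouse airway, so compare DAPI-only injured hearts with and without the transgene at identical settings.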